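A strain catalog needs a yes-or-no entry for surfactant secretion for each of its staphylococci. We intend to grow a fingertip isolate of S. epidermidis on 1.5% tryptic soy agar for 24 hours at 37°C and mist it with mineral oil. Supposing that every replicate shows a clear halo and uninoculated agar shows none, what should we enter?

Surfactant released by a colony changes how oil droplets sit on the surrounding agar, and that change appears as a halo. A clear halo therefore indicates secretion.

Trouble arises when halo widths are used to order different isolates, because an S. aureus strain with a smaller halo than S. epidermidis can have the more active extract. Your catalog asks only whether secretion occurs. Another strain's stronger extract could change this isolate's rank, but could not undo its positive result. The halo is sufficient, so enter "yes" with the growth conditions.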